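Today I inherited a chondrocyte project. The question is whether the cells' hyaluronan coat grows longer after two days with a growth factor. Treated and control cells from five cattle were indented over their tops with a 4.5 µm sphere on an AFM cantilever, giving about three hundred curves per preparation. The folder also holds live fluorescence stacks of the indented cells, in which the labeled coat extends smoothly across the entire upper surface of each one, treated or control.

Before averaging, I should ask whether any of these curves could have landed on a cell with no coat. That happens on excised vessel lining, where bare sites still produce a short fitted brush and a high modulus, and pooling confuses coverage with length. Here the stacks show coat everywhere the sphere touched, in both conditions. I have no need to classify anything, and the standard fits will answer the question.

First I'll level the baselines and turn deflection d into force F with the calibrated spring constant. The sphere's radius R is 2.25 µm, and I'll define piezo position Z as increasing toward the dish.

Next comes the cell body. I'll fit the top of each approach curve to the Hertz expression, F = (16/9)E√R δ^(3/2), to get modulus E and contact position Z₀, with δ being the cell's indentation. I want E to hold steady over that range, which indicates that the coat is squeezed nearly flat.

With those parameters I can work out δ along the rest of the curve and compute the gap, h = Z₀ − Z + d + δ. I'll then fit force against gap using F = 50k_BT R N^(3/2) L exp(−2πh/L), in which k_BT is the thermal energy. That yields coat length L and grafting density N. The expression applies for 0.2 < h/L < 0.9, so I'll adjust the range and refit until it agrees with the fitted length.

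After removing technical failures, such as a cell slipping, I'll take geometric means of L and E for each cell and then for each animal and condition. A paired comparison of log L across the five animals will give the treatment ratio and its confidence interval. If that ratio is clearly above one, I'll report that the coat lengthened.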